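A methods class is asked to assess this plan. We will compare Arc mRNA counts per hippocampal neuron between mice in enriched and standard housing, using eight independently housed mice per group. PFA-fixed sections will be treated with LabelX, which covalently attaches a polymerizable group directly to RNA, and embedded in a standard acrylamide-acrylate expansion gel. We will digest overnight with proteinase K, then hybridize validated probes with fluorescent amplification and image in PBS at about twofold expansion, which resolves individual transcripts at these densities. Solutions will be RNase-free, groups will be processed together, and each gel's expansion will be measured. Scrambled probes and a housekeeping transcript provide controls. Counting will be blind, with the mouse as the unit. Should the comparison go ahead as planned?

Let's follow an Arc transcript through this and see where a false difference could enter. LabelX modifies bases as it attaches its anchor, so it could weaken probe binding. But anchoring needs only sparse modification, the probes are validated, and any modest loss should fall on both groups alike. As I understand the reagent, it also labels DNA, though two undenatured gene copies could hardly distort the counts.

Next comes overnight proteinase K. That would worry me if the RNA were held through proteins, since digestion would release it. Here it is tied directly to the gel, so digestion should mainly improve access and help the tissue expand evenly. We do lose protein landmarks, which makes me wonder about assigning spots to neurons. Still, nuclei and the hippocampal cell layers remain recognizable with an ordinary nuclear stain, so counting around cell bodies is workable. Arc also travels into dendrites, which means these are somatic counts, as is usual for this measurement.

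What about the PBS? Its salt shrinks a charged gel relative to water, but it also keeps the probes and amplification products hybridized. The plan already allows for that with twofold expansion, and we are told this resolves transcripts at these densities. Merging spots therefore shouldn't flatten an increase. Swelling doesn't change the number of molecules in a cell, and each gel is measured anyway.

Amplification could create stray spots, but the scrambled probes would show them, while the housekeeping transcript would expose poor retention or penetration. Arc does respond within minutes to handling and novelty, yet nothing described treats the groups differently at collection, and activity caused by the housing itself is part of the question. Independent housing and analysis by mouse deal with shared cages and falsely inflated sample sizes, and the counting is blind.

None of these gives me a credible reason to expect a misleading comparison. I'm fairly confident the design is sound, and I would go ahead as planned.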